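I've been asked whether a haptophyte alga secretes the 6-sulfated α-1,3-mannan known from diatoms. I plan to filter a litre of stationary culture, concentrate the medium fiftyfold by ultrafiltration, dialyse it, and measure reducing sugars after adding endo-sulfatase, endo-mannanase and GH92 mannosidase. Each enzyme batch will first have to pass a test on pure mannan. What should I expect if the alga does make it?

Dead enzymes are the obvious worry, but the batch test covers that. What bothers me is that my preparation selects only by size, so every large molecule gets concentrated with the target. A detection reaction proven in clean liquid can be stifled by whatever arrives with the sample. Seawater chemists meet this when they pool surfactant extracts: negatively charged molecules hide positively charged ones from a dye, probably by pairing with them.

My pooled mixture would be everything this alga secretes. So I could get little or no signal, and wrongly list it as a nonproducer. For a haptophyte that's only a suspicion, but active enzymes can fail completely on diatom exudate until it is purified by anion exchange, possibly because other sulfated glycans bind them. A blank from my dialysed concentrate would be inconclusive.

I'll run the column first, collecting salt steps up to 2.5 M NaCl and finding the mannose-rich fractions by acid hydrolysis. After desalting, I'll spike pure mannan into those fractions and into buffer. Similar signal gains would let me trust a negative, while a smaller gain in the sample would mean more purification. I'll keep the reducing-sugar readout, since these enzymes release mostly mannose-6-sulfate, and a free-mannose assay would need an additional, exo-acting sulfatase.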